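Can a drug still be measured in an eye that has sat in formalin? For the drugs tested in pigmented rats, I read, brief fixation loses surprisingly little, for unknown reasons, and makes dissection cleaner. Albino tissues lose more, so recovery is checked against the unfixed opposite eye. Evidently a treatment can kill tissue while sparing what one measures.

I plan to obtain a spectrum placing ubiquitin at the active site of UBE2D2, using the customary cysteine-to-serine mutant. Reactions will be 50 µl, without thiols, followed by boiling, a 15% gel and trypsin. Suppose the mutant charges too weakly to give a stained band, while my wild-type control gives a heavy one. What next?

The mutant is a substitute, adopted because the real thing supposedly cannot withstand preparation. Untested assumptions like that tend to hide usable information, especially in strong signals. My wild-type band resembles the fixed eye, and I could spend weeks optimising the mutant while throwing the answer away. Unlike the drug assay, though, I need only identification, so even poor recovery will do.

I'll digest the wild-type band. Diglycine on cysteine, as on serine, can come through boiling, SDS-PAGE and trypsin when the conjugate is abundant. I'll skip iodoacetamide and require a localised 114.0429 Da addition that is absent without ATP. The scarce mutant conjugate gets SDS at room temperature, since heat can remove ester-linked ubiquitin. If its site stays missing, I'll consider three hours with Arg-C Ultra and Lys-C at pH 5, although that is untested for diglycine.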